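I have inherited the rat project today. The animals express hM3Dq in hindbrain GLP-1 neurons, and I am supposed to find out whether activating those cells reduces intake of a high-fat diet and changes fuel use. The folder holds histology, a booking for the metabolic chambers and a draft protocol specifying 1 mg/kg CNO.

That dose needs checking first. In mice, strong brainstem activation can produce something like torpor, lowering intake and respiratory exchange ratio through general metabolic suppression. I cannot assume rats share that response or its threshold, so I will compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg. I need hourly energy expenditure, plus body temperature before dosing and 2 and 24 hours afterwards. The diet experiment gets the smallest dose that changes eating while both stay normal. Receptor-negative rats cannot settle this, since the activated neurons would themselves cause the slowdown.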